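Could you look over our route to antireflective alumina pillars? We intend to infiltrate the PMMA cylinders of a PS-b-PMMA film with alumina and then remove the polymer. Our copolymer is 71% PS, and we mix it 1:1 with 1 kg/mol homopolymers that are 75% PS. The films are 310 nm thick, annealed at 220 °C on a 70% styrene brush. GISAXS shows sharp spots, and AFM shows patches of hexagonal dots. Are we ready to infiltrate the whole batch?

The usual approach is to choose the brush that is neutral for neat cylinders and accept surface dots as confirmation. With this much short homopolymer, that brush rule can give the opposite orientation, and dots in a PS-rich blend can be spheres.

Your total PS fraction is 0.5 × 0.71 + 0.5 × 0.75 = 0.73. I would expect any cylinders to lie flat, so hold the batch. Short chains are thought to collect at the substrate, although this is inferred. Flat cylinders let your abundant PS homopolymer cover a brush that prefers it.

First, run GISAXS on several lower loadings and trace the primary peak, q*, up to your recipe. If the strongest in-plane spot sits near 0.866q*, assign horizontal cylinders. Next, infiltrate one spare piece and image its cleaved edge to distinguish spheres, flat cylinders and continuous pillars.

If upright walls would serve instead, try a PMMA-rich additive that brings total PS below about 0.46. Those lamellae should mostly stand through the film on your existing brush, but check their cross section too.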